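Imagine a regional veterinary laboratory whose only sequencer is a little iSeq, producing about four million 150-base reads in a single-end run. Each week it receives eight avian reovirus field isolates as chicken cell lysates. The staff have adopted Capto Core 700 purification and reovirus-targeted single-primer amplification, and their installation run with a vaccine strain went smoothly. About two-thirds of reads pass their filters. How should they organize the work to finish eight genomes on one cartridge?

Deplete the chicken rRNA before you reverse-transcribe, every time. Take the RNA extracted after two resin treatments, add DNA probes for 18S, 28S and mitochondrial RNAs, and let RNase H cut the hybrids. Clear the probes with DNase I, clean up on beads, and continue to cDNA and amplification.

Why bother, when we have already enriched twice? The resin lets large material through, and the amplification is only partly selective. Field isolates typically end up with one to five viral reads per hundred. A vaccine adapted to culture can do so well that nobody notices. Remove the rRNA and you usually get more than fifty per hundred.

Now do the arithmetic. Multiply 200-fold depth by 23,500 bases, then divide by read length, passing fraction and viral fraction. Here that gives 47,000 over the viral fraction. At 2%, one cartridge holds a single isolate. At a conservative 10% after depletion, eight just fit, with little margin.

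The evidence is thin and covers only chicken cell cultures, so map a pilot before promising eight, and always inspect all ten segments.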